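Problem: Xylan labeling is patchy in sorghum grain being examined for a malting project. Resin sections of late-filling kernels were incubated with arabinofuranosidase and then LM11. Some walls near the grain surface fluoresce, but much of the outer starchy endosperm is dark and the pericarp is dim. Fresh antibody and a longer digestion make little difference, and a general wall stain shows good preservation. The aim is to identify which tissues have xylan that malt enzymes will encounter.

Explanation: Dark walls cannot yet be scored as lacking xylan. Arabinofuranosidase removes only one obstacle to antibody binding, and extending the digestion will not remove acetyl groups. In oat, cell layers just under the aleurone remain nearly negative after this enzyme although they label strongly after NaOH, with acetylation the probable reason. That evidence is qualitative and may not carry over to sorghum, so test it directly. A dim maternal tissue such as the pericarp is an added reason to suspect masking.

Action: The essential change is to include alkali-treated sections.

1. Prepare a run of adjacent sections. Open up the walls with 30 minutes in 2 M urea, followed by thorough PBS washing.
2. Establish an NaOH treatment for this material. Begin at room temperature with 0.1 M for 30–60 minutes, and bracket both concentration and duration. Select the mildest combination on the labeling plateau that causes no tearing or detachment.
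3. Process it alongside arabinofuranosidase and buffer-only slides. Lichenase on another slide tests whether mixed-linkage glucan limits access.
4. Wash with PBS until the pH is neutral. Three washes of five minutes are a useful guide.
5. After a 30-minute block in 1% BSA in PBS, apply LM11 in that solution for a minimum of one hour at room temperature and overnight at 4 °C. Complete the normal secondary labeling.
6. Confirm that any new signal is lost after xylanase digestion and, separately, when wheat arabinoxylan is added to the antibody beforehand.
7. Record the same regions under the same imaging conditions, and repeat for each kernel age.

Interpretation: Walls that gain specific labeling contain xylan and belong on the map. Report those that remain dark as having none detected, and check dissected tissue chemically if the distinction matters. A gain neither quantifies xylan nor establishes acetylation, because alkali also loosens walls and breaks ferulate linkages. Skip NaOH on slides intended for antibodies that recognize ester-dependent epitopes.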